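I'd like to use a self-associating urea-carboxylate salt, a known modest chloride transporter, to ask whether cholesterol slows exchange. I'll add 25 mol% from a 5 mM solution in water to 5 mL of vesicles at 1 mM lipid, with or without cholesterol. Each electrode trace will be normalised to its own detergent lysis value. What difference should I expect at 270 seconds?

The obvious worry is that the two preparations will trap different amounts of chloride, but your lysis values account for that.

I would look instead at the assumption that a self-assembling compound keeps its reputation however it is delivered. Such a substance can be active from one stock solvent and apparently inert from another. Some salts in your family move chloride when added from DMSO but give no significant efflux from plain water, and nobody knows why. Both your traces could therefore lie on the blank, and you might conclude that cholesterol makes no difference when there was no transport for it to slow.

I can't promise that outcome, because findings vary between labs, and 95:5 water/ethanol works for some of these compounds in a pH-gradient assay. Settle it first on one batch of cholesterol-free vesicles, comparing 250 µL additions of 5 mM stocks in neat DMSO, water and water/ethanol. Plan on DMSO by default, added without predilution. That volume gives nearly 5% solvent, so run blanks for both membrane compositions and reduce it if either leaks. Then use one stock throughout, and state its solvent and concentration.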